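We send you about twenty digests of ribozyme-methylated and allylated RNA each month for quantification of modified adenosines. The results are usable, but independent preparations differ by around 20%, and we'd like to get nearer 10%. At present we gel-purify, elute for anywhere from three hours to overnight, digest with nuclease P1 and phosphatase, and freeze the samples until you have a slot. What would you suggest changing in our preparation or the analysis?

My first change would be to add isotope-labelled internal standards before digestion and report each modified adenosine relative to an unmodified nucleoside in the same digest. The standards correct for ion suppression and instrument drift, while the ratio cancels differences in RNA recovery. Guanosine makes a convenient reference, scaled to its count in your sequence. If labelled allyladenosine isn't available, use the closest-eluting labelled standard and calibrate in a digest of unmodified RNA.

To locate the scatter, split one preparation into three digests and inject each three times, alongside three independent preparations. Disagreement between injections points to our analysis, and between digests to digestion or storage. If only the preparations differ, look at purification and the ribozyme reaction, particularly folding, timing and cofactor age.

On your side, fix the elution conditions, for example overnight at 4 °C, and cut bands consistently, including both modified and unmodified RNA if they separate slightly. Precipitate and wash twice with 70% ethanol to remove urea, salts and EDTA, which inhibits the zinc-dependent P1. Digest a constant amount, starting with about 1 µg and 0.5 to 1 U of P1 for two hours at 37 °C in ammonium acetate at pH 5.3, followed by phosphatase for a fixed time. Check once that doubling the enzymes doesn't change the result.

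If your ribozyme alkylates N3, both adducts partly ring-open and deformylate during workup, so counting only the intact nucleoside underestimates them. Have us also monitor the forms 18.01 Da heavier and 9.98 Da lighter by MS, since UV may miss them, and calibrate their responses before summing. Whether elution time changes the proportions is uncertain, so compare three-hour and overnight elutions of one preparation.

If your products are N1-alkyladenosines, heat and alkaline pH promote Dimroth rearrangement to the N6 isomers, so keep the phosphatase step short and near neutral, and have us quantify both. We should also monitor inosine, since deaminase contamination in enzymes can distort ratios based on adenosine.

Store single-use aliquots at −80 °C, and send samples you want compared together so we can run them in one randomised batch. Include an aliquot of one large pooled digest every month. If that and the split digests hold within about 5% while preparations still differ by 20% with all product forms counted, the yields probably do vary, and the reaction is the place to tighten up.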